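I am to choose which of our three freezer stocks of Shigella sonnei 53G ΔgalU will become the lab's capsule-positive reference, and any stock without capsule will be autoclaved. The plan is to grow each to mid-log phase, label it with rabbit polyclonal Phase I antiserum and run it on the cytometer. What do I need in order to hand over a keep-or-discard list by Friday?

My list depends on a dim sample meaning something. Stained alive, this deep-rough strain gives a weak, erratic signal even when it has its amino-bearing capsule, so I could throw out a good stock. After formalin fixation it binds this antiserum strongly and specifically, but fixing after the stain is too late. I will therefore harvest on Wednesday at OD600 0.5, dilute to 2 × 10^7 CFU/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. Washing and staining will wait until Thursday, and I will judge the stocks on those samples.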